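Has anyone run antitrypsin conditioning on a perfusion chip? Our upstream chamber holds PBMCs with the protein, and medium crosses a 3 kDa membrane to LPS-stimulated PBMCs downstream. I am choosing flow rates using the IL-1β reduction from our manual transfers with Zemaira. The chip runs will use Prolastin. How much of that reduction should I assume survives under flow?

Compare the products' free thiols before modeling flow. After buffer exchange, assay both fluorimetrically and divide blank-subtracted thiol molarity by antitrypsin molarity. Your chip still transfers a filtrate, whose activity tracks unblocked Cys232. Zemaira, purified with a reductant, is rich in this form. Prolastin is poor in it, so assume approximately no suppression at any flow rate. ATP-triggered assays rank the forms oppositely and cannot guide you.

Data are limited, so verify your intended lot by manual transfer, then estimate the chip's effect size afresh using active, thiol-rich material.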